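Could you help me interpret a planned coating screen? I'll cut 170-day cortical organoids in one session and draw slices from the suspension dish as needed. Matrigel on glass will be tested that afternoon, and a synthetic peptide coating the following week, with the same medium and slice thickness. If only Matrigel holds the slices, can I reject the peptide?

Your second test uses material that has been held longer, and living material changes during holding in ways that a matched assay won't undo. Pseudomonas left briefly in buffered saline, for example, can grow poorly on a triclosan agar that it normally tolerates. The mechanism is unknown.

Your suspension dish could similarly make a good surface look bad. Slices floated for days can fail on coated glass, possibly because the cut face heals, so you couldn't fairly reject the peptide.

Cut on each plating day, allow just 1–3 hours of recovery, and divide the slices between both coatings. Keep next week's organoids whole, even at the cost of some necrosis. The dead centre usually drops out, and the remaining ring can still attach and sprout.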